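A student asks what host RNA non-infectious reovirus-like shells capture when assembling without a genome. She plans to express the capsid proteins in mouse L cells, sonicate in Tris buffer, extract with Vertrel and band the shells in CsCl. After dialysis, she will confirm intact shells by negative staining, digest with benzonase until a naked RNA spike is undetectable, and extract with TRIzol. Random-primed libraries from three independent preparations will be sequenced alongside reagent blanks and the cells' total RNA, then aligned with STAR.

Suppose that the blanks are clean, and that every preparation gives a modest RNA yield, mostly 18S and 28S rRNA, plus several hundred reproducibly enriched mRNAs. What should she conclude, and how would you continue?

The question is whether this RNA was inside the shells or merely survived alongside them. Clean blanks argue against reagent contamination, and the vanished spike shows that benzonase worked after dialysis, so inhibition by residual caesium is unlikely. Intact free ribosomes are also a weak explanation, since they should dissociate or move to much higher densities in CsCl than mostly empty shells.

However, a naked spike cannot show what happens to RNA protected by protein. Sonication mixes the shells with abundant fragments of ribosomes and messenger ribonucleoproteins. High salt should strip much of this material away, but a little could remain on shells or in protein-rich aggregates of similar density, resist benzonase and be released by TRIzol. The micrographs would still look fine, and the result would be a modest yield dominated by rRNA.

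The enriched mRNAs do not settle the matter. Length, structure and bound proteins affect survival consistently, so carry-over could produce the same list three times. Equally, indiscriminate capture during assembly could yield mostly rRNA, so she should not dismiss the result as contamination.

For now, she can conclude that nuclease-resistant host RNA co-purifies with the shells. I think the risk that much of it was never packaged is substantial, and I would add two controls. First, she should process cells lacking capsid proteins identically and collect the same density fraction, adding a fixed RNA standard at extraction to compare absolute amounts. Second, she should mix shell-producing mouse cells with non-expressing human cells before sonication, then examine reads that distinguish the species. Human RNA recovered near its input proportion would point to acquisition after lysis. RNA that clearly exceeds the capsid-free background and is overwhelmingly mouse would show association inside the cell, making capture during assembly much more credible.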